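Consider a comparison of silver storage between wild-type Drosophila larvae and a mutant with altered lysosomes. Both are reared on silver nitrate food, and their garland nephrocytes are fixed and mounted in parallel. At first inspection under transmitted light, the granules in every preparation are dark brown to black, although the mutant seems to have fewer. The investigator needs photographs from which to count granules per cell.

The usual approach is direct brightfield photography, whose weakness is that it can miss yellowish silver inclusions. When granules are that pale, every sample needs about 10 seconds of mercury-lamp light through a DAPI filter to brown them permanently. Here, however, the granules are already dark in both genotypes, so ultraviolet treatment has little to offer and direct photography is appropriate. Choose camera settings on the wild type, hold them constant, and record several focal planes through each cell. Then count the granules by the same criteria in both groups.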